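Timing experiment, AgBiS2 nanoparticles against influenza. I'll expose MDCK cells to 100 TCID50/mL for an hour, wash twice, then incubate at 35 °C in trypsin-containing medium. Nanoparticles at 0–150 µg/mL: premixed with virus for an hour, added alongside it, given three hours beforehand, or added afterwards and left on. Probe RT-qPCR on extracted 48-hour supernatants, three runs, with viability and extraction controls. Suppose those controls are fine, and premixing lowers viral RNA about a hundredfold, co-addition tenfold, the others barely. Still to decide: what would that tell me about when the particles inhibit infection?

The RNA entering this experiment comes from a small inoculum, most of which is washed away. A substantial signal at 48 hours must therefore come from replication. RT-qPCR does count non-infectious progeny, but to create the premixing result artificially, treatment would have to cut RNA output a hundredfold while preserving infectious output. That is implausible when most particles were removed two days earlier. The controls also argue against cell loss or poor extraction.

The weaker part of the inference is the negative result for later addition. With trypsin present, progeny virus passes through the medium to new cells, so particles left on could intercept it. Their apparent failure might reflect settling, coating by cell-derived protein, rapid spread between neighbouring cells or a yield that has plateaued by 48 hours. They could also inactivate some released virus without removing its RNA. These possibilities limit claims about later stages, but would not produce the advantage of premixing over co-addition.

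The pattern would indicate that the particles act mainly at the start of infection, most probably on free virions before or during attachment and entry. Longer contact with virus gives more inhibition, whereas pretreating cells provides little lasting protection and treating established infection does little to RNA yield. It would not distinguish irreversible inactivation from aggregation, adsorption or blocked attachment, and the hundredfold change would not mean that exactly 99% of the inoculum was inactivated. Titrating premixed virus after dilution below the active particle concentration would help test whether the effect is reversible.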